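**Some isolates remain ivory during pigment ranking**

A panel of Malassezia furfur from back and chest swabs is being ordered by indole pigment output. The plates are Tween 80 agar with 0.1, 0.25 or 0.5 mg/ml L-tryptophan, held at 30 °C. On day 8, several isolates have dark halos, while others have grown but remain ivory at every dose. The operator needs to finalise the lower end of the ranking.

Ranking the ivory isolates last is customary, but this agar can suppress colour in competent strains across that whole dose range. Supplying tryptophan as the nitrogen source is insufficient, because strain, carbon and inorganic sulfur also govern browning.

Repeat the panel on peptone-free mDixon, keeping those doses and adding tryptophan-free and uninoculated controls. Rank before the colour saturates. Transfer any that are still ivory to sulfate-containing glucose, salts and lipid agar for about ten days. Browning there indicates medium dependence. Only isolates that grow normally and stay pale on both remain candidates for the bottom.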